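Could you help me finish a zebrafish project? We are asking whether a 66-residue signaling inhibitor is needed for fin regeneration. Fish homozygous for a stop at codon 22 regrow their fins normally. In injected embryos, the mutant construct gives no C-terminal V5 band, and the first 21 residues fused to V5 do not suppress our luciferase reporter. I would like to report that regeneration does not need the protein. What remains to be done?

You still need to test the molecule your fish can make, which is the untagged 21-residue peptide. Your blot cannot detect it, and adding V5's 14 residues could destroy an otherwise intact activity. Support for this concern comes from one plasmid-expressed protein, so check whether it applies to yours.

First, look for downstream in-frame starts and design a comparator that makes no product, preferably by mutating all the starts while preserving the rest of the transcript.

Next, inject matched amounts of wild-type, exact untagged mutant and comparator constructs, alongside an empty control. Calculate (comparator − mutant)/(comparator − wild type) from normalized luciferase signals. Values near zero support lost inhibition, while values around one or higher indicate retention. Believe the V5 fusion only if it matches the same fragment untagged. Trying another tag cannot replace that comparison.

Then test regeneration in fish with a complete deletion that spares overlapping genes. If they regenerate normally, your conclusion holds under those conditions. If they fail, test rescue with the untagged fragment. Meanwhile, report only that truncation caused no detectable defect and that the requirement remains unresolved.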